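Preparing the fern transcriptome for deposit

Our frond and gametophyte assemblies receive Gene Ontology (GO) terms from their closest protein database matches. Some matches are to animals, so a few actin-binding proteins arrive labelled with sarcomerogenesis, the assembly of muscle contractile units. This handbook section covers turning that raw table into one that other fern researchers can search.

That muscle label has a plausible plant ancestor, actomyosin structure organization, which deletion would waste.

1. Allow plant-only terms, experimentally supported terms from across green plants, and the ancestors of both. Ferns alone have too little evidence.
2. Inspect the annotations behind each taxon constraint violation, then rebuild without the unreliable ones. Never cut whole branches, because valid plant terms can descend from or regulate forbidden ones.
3. Follow every upward path from each excluded label to its most specific allowed ancestor, preserving detail. Deposit these as tentative, keeping the originals on record.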